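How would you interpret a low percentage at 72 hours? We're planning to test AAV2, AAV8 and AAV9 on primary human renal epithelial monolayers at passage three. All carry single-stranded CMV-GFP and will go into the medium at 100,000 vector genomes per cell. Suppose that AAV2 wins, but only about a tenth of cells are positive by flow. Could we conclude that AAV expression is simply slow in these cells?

Best answer: Look at who is entered in your contest. A screen finds the best of the candidates offered, and when a much better one is missing, the winner's modest score gets mistaken for a limit of the system. People then start explaining a limit that doesn't exist.

Your panel leaves out AAV6. AAV2 can beat both of its rivals and still reach only about a tenth of renal epithelial cells, so your supposed result is just what the capsids alone would lead me to expect. Calling it slow expression could cost you weeks of longer incubations or a redesigned genome.

With the same dose and the same 72 hours, AAV6 can label upwards of nine cells in ten. Different receptor use is a plausible explanation, but it hasn't been tested, and the evidence for the size of the gap is narrow. Add AAV6 with an identical cassette, replacing AAV8 if wells are short. Calculate the dose from a counted spare well, and gate live single cells against an untransduced control. If AAV6 is high on day three, these cells can express promptly and you should carry on with it. Run a time course only if it is low too.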